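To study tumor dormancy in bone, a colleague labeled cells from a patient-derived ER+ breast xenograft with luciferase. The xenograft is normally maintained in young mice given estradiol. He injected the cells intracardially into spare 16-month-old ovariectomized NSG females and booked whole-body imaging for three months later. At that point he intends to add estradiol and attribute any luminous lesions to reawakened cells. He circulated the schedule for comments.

These recipients are sixteen months old, whereas the xenograft's need for estradiol is known only from young animals. Aged hosts can let ER+ metastases grow in the body as well as the brain with neither supplements nor ovaries. His three quiet months could therefore be a period of progressive disease, and the lesions he credits to estradiol might already be there.

He should start serial imaging now, measuring head and body separately and checking for a rise above the background of a tumor-free mouse. He also needs humane endpoints for widespread disease during the waiting period. When estradiol begins, some aged animals should stay unsupplemented so that growth rates can be compared. Young ovariectomized groups, with and without hormone, would show how much depends on age. Bones and other organs need ex vivo examination, since trunk light does not establish a skeletal lesion.

The age effect is known mainly from FGFR1-amplified cells, and his material may differ. If it does grow, he should avoid calling it fully estrogen independent, because other tissues still make estrogen.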